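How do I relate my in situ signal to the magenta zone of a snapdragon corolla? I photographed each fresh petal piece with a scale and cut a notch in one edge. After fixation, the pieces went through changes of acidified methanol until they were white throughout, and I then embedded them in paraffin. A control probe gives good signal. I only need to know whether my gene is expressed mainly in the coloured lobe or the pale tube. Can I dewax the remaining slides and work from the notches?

Most people would map the sections onto the fresh photographs, and here that is the right choice. The reason to pause before dewaxing is that snapdragon pigment can survive ordinary fixation and embedding. When it does, photographing sections in wax captures the pattern in the very cells you will hybridize, before processing removes it. Your pieces, however, were extracted until white before embedding, so there is no pattern left to capture.

Go ahead and dewax, running a sense control alongside your probe. Use the notch to orient each section and its place in the ribbon to estimate where the cut passed through the photograph. Refine that position with veins and the junction of tube and lobe. Place the colour boundary relative to those landmarks, since shrinkage makes absolute distances unreliable, and score the signal on each side in several flowers.

This will not resolve an offset of a few cells, but it is adequate for distinguishing lobe from tube.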